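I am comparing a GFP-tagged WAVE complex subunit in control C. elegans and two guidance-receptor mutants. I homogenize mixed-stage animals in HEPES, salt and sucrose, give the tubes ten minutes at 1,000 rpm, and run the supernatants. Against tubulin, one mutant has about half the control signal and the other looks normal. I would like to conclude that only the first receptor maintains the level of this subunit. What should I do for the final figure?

Build the figure around whole-worm totals and the pellets you have been discarding. With no detergent, 1,000 rpm can bring down a large, genotype-dependent portion of a membrane-associated protein. That could create the apparent halving or hide a change in your second mutant, so test all three strains.

For totals, boil about 100 adults in 60 µl of SDS-containing lysis and sample buffer, and load about 25 worms' worth, uncleared.

Homogenize matched adults in your usual buffer, set aside input, and spin at once, recording the g-force. Resuspend each pellet in a volume equal to its supernatant, boil both in sample buffer, and load equal volumes. Pellet plus supernatant should recover the input signal. Plot pellet/(pellet + supernatant) beside the totals.

Claim that a receptor maintains the level only if the total drops. A larger pelleted share with a preserved total means redistribution, though membrane recruitment would need imaging to establish. Evidence on the size of such shifts is thin, so measure yours in independent preparations, including mixed stages to explain the original blot.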